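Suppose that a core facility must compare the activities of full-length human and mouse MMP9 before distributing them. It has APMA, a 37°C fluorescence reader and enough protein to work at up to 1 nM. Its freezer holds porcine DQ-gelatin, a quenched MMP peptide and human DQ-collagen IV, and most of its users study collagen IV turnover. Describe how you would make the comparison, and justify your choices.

Model answer: The task requires a common yardstick for related enzymes from different animals. A substrate listed for an enzyme in textbooks has not necessarily been validated for every species' version. If only one version cleaves it, the assay reports substrate preference while appearing to report how much working enzyme is present.

The users' interests make collagen IV tempting, but it carries exactly this risk. At 1 nM, human MMP9 should digest the human reagent within three hours, while mouse MMP9 is expected to track the blank despite being active. This is an empirical observation, sparsely documented and without a known mechanism. Relying on collagen could lead the facility to withhold a good mouse batch.

Since the enzymes are not interchangeable on human DQ-collagen IV, I would compare them on gelatin, which both cleave. I would activate each with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35. I would then read 25 µg/ml DQ-gelatin for 30 minutes, diluting from 0.25 nM human and 1 nM mouse enzyme, with no-enzyme blanks. Where rate is proportional to concentration, I would calculate (sample slope − blank slope) / enzyme concentration, and label each value as activity on gelatin.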